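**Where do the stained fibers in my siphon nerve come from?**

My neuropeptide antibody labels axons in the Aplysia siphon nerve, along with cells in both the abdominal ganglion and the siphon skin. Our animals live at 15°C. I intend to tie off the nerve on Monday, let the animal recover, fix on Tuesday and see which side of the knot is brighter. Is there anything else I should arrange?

**Best answer:** Fix on Thursday, 72 hours after surgery, and look for fading. Fast transport suggests an overnight pileup, but that may never show. Staining is lost more slowly, probably as disconnected axons degenerate.

Compare both segments with a matching untied nerve, because a difference across the knot cannot separate gain from loss. A faded ganglion side indicates mostly peripheral cell bodies, and a faded siphon side indicates central ones. No change is inconclusive.

This timing rests on limited esophageal nerve evidence, so add a later time point for yours.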